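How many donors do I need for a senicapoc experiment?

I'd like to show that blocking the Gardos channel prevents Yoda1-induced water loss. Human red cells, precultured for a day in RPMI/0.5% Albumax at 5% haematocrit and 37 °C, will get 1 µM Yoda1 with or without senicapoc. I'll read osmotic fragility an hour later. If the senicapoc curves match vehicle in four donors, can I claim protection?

No number of donors would establish that at one hour, because Yoda1 alone will also match vehicle. In this medium it needs around 6 hours to cause measurable water loss, despite changing calcium and shape in minutes.

Harvest every arm at 6 and 24 hours, including DMSO and senicapoc alone. Verify the drug and readout by giving fresh cells 1 µM Yoda1 or DMSO in saline with 2 mM calcium, where 30 minutes suffices. If you add a functional test, measure hydration alongside it.

Claim protection only where Yoda1 shifts the curve toward lower tonicity and senicapoc prevents that shift.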